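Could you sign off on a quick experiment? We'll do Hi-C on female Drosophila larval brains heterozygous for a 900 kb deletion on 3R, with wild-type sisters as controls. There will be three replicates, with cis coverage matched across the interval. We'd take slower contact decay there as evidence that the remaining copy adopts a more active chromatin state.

Not quite yet. You're removing one of two things that normally lie together, and assuming that any change in the other is regulatory. Withdrawing a support can also change a structure for purely mechanical reasons.

Your deletion leaves the intact stretch with no homolog to pair with. In whole-chromosome simulations, that alone slows contact decay, probably because the unpartnered fibre is more pliable. A short interval with paired flanks is untested, but if it behaves similarly, you'd see your predicted result without any activation.

Equal coverage can't distinguish these explanations, so give pairing its own control by simulating your geometry. With 10 kb beads, remove the corresponding 90 from one homolog, keep the flanks tethered, and let the chains refold with their chromatin states unchanged. Compare that with an intact pair over a few hundred trajectories, fitting slopes just as you will for the brains. If the interval contains enough inactive chromatin, fit that separately too, since a shift there would be consistent with unpairing. Argue for activation only from a change beyond what the missing partner could plausibly explain.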